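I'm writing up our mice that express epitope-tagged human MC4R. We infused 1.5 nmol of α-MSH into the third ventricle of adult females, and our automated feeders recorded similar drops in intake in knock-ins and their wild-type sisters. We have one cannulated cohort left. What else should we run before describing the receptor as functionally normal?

Use that cohort to compare vehicle, 40 pmol and 200 pmol of α-MSH in both genotypes. Nanomole amounts can push an insensitive receptor to a full response, and even 200 pmol may do so. These starting doses are provisional, so check that the lower is near the least that reliably works in the wild-type sisters. Then test the genotype-by-dose interaction on intake relative to baseline. If knock-ins lag at the low dose but catch up at the high one, report reduced sensitivity, noting that the tag could contribute.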